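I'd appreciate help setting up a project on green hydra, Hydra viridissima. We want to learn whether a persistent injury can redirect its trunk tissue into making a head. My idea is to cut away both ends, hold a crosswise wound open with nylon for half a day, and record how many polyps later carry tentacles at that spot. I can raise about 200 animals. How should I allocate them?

Tentacles appear at such a wound when the injury switches on head-forming signals and the surrounding tissue follows through. In Hydra vulgaris, following through depends on strain: Basel and 105 make ectopic oral structures and AEP does not, although all three induce Wnt genes. Expression data therefore cannot vouch for your green hydra, and a blank result alone would not distinguish an unresponsive stock from faulty handling.

Spend about 30 animals first, alongside about 30 H. vulgaris Basel. Remove heads and feet, immediately insert 0.3 mm fishing line transversely at midbody, and withdraw it after 12 hours. Include impaled intact polyps as negative controls. Leave out any that heal around the line, and tally ectopic tentacles on day four.

If your green hydra respond, commit the remaining animals. If nothing responds, troubleshoot the surgery and culture conditions before repeating. If Basel alone responds, record the failure for this stock under this protocol, without extending it to the whole species, and move the head-induction work to Basel.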